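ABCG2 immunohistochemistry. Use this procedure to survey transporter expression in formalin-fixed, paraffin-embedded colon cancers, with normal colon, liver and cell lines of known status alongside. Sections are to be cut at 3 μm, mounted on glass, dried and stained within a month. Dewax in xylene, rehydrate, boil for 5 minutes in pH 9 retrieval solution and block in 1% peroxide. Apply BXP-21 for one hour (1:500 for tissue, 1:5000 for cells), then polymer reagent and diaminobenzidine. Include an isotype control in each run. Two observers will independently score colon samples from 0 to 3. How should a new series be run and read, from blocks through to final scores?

Let's start with the wait between cutting and staining. Antigens in thin sections can deteriorate through oxidation and moisture, so could we understate ABCG2? We would need enough loss to move cases down a whole grade. That is mainly a concern over months, or in warm, humid or bright storage. With cool, dry, dark storage for under a month, followed by heat retrieval, any loss should be small. Cutting control tissues alongside the tumours also lets us see substantial fading, so the limit can stand.

Next we have the tenfold difference in antibody dilution. Overexpressing cell lines can need much less antibody than tissue, so this is reasonable. It would mislead only if we used their intensity to calibrate tumour scores. We use them to check that staining follows known status, while liver and normal colon check performance at 1:500.

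So we run the series as written. We choose blocks with viable invasive tumour, cut at 3 μm onto adhesive glass slides, dry them and stain within the month. We dewax, rehydrate, boil for 5 minutes at pH 9 and block in 1% peroxide. BXP-21 goes on for an hour, at 1:500 for tissue and 1:5000 for cells, followed by polymer, diaminobenzidine and a counterstain. We accept a run when liver canaliculi and the apical surface of normal colon stain, the cell lines match their status and the isotype control is clean. Both observers then independently score tumour membrane staining as 0 for absent, 1 for weak, 2 for moderate or 3 for strong, using a minimum extent agreed beforehand, such as 10% of tumour cells. We record apical and basolateral staining separately, keep cytoplasmic colour out of the membrane score, and exclude vessels, necrosis and section edges. Joint review settles disagreements, giving final scores that we can read as semiquantitative ABCG2 expression.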